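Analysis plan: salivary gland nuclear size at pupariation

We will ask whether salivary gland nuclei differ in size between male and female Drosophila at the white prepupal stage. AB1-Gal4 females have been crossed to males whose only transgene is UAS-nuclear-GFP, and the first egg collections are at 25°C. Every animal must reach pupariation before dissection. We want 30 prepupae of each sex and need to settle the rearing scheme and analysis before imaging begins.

The driver would be a concern if this cross were meant to kill gland cells. With UAS-hid, the nominally gland-specific drivers AB1, C147, T155 and 34B leave no surviving larvae, probably because they also act in vital tissues. Ablation calls for GawB-derived hsp70-Gal4, which is active in the glands without heat shock, with animals kept below 30°C on fresh, moist yeast paste.

Our only responder is a fluorescent marker. Expression elsewhere will simply label cells that we discard at dissection, so we will proceed with AB1-Gal4.

1. We will rear several independent vials at 25°C on standard food, at matched density because crowding affects growth.
2. We will count hatchlings and puparia in the first vials to estimate the fraction p that pupariate. For 60 prepupae, we will collect at least 60/p hatchlings, using the lower confidence limit for p, and add spares for damaged glands and an uneven sex ratio.
3. We will sex wandering larvae by gonad size and collect them as white prepupae, so that all are at the same stage.
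4. We will dissect, fix and DAPI-stain the glands identically, then mount them with spacers to avoid flattening the nuclei.
5. With sex concealed, we will measure the largest cross-sectional area of ten distal GFP-positive nuclei per animal, taking outlines from DAPI. Torn glands will be excluded before the labels are revealed.
6. We will average the areas within each animal, since nuclei from one individual are not independent replicates.
7. We will model those averages with sex as the predictor and vial as a block, inspect the residuals, and report the difference with its 95% confidence interval.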